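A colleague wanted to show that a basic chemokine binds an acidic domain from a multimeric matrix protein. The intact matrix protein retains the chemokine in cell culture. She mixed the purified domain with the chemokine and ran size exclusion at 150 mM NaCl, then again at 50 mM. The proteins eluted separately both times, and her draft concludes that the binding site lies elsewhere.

That conclusion could discard the real site. Even 10 mM NaCl can screen a lone electrostatic contact enough for a column to separate the partners. She should dialyze both into 20 mM HEPES, 5 mM NaCl, pH 7.2, and, provided they remain soluble, repeat the run in that buffer. Losing free chemokine on the resin is tolerable, as the evidence is co-elution on gels against single-protein controls. This salt level is provisional, so she should then raise it gradually. Since low salt promotes artifacts, any complex needs confirming by native mass spectrometry near 5 mM ammonium acetate.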